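To see how a protein grips a phosphate-tagged peptide, crystallographers can tether the two together and let a kinase attach the tag. Sometimes the tether occupies the binding groove instead, probably because the kinase tagged it too. In a blurry map, it can pass for the intended peptide.

Plant biochemists have a related difficulty in measuring phenylalanine. Mild acidity during extraction makes more of it from a precursor, arogenate, so the reading is too high wherever that precursor is plentiful. Both procedures manufacture something that resembles what the investigator came to find.

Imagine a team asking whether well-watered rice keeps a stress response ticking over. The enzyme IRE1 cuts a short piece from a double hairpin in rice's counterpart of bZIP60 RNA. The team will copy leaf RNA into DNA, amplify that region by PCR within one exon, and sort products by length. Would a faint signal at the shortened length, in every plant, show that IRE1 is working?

PCR stands where the kinase and acid stood, and the plentiful uncut sequence is its raw material. In Arabidopsis, amplifying uncut bZIP60 can produce a small, reproducible peak at the shortened length, probably because of the hairpins. Rice may do likewise, in which case the team could announce activity that its test tubes had created.

Unlike a tether, the hairpins cannot be redesigned, so their contribution must be measured. Genomic DNA carries only the uncut sequence. The team should amplify matched amounts alongside the samples, under identical conditions, and subtract any shortened signal before claiming activity. If revealing the faint peak saturates the uncut one, percentages will exaggerate too. The team should then calibrate against known amounts of shortened RNA and report copies per microgram, with background removed.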